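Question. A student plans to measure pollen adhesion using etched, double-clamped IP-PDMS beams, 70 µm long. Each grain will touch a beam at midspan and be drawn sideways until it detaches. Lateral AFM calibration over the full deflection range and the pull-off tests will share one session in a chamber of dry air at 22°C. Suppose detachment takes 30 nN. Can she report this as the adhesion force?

Model answer. Nonlinearity at large deflections is no obstacle, because her calibration covers the whole range.

The result does rely on a delicate anchored spring staying as it was when calibrated. Such springs may hold tension that varies with their environment. Indeed, these beams become about six times less stiff on immersion, possibly through loss of some of that tension, so tens of nanonewtons from a cell in medium would suggest a misapplied dry calibration.

That error requires a move from air into liquid. Here the beams are calibrated and used in the same dry air, so the dry stiffness is exactly what the grain pulls against. Dividing by six would introduce a mistake. She should convert deflection with her measured curve and report 30 nN as the pull-off force from this surface in dry air at 22°C.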